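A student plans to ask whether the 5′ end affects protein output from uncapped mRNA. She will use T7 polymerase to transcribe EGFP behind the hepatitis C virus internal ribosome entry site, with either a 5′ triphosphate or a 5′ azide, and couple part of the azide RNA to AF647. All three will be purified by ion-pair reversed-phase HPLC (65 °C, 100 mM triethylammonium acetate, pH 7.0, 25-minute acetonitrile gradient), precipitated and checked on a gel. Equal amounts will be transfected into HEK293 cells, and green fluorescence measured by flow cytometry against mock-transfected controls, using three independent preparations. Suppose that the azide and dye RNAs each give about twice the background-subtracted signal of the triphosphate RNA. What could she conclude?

Hot ion-pair HPLC is routinely used on capped mRNAs, whose translation does not depend on one particular fold. Her RNA does need a folded IRES, so it is fair to ask whether purification damages it. At 65 °C in acetonitrile without magnesium, much of that structure will melt. However, the HCV IRES folds on its own at physiological salt and magnesium concentrations, and it is routinely active after denaturing purification. All three RNAs also receive the same treatment. To create the result, the 5′ group would have to leave about twice as much of one RNA persistently misfolded inside cells. That is unlikely, particularly when a small azide and a bulky dye give the same answer.

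The method also relies on the modification changing retention if it is to separate different ends. A hydrophobic dye can do this, but a small azide on an RNA of over a thousand nucleotides may not. If the azide is introduced by an initiating nucleotide, that preparation could therefore retain some triphosphate RNA. This would shrink its advantage and could not create one. Differences in double-stranded contaminants or degradation are also unlikely to explain a consistent twofold effect after matched HPLC, gel checks and three independent preparations.

She could conclude that the 5′ end does affect protein output from this uncapped, IRES-driven mRNA in HEK293 cells. The azide and AF647 ends give about twice the EGFP of the triphosphate end, and attaching the dye carries no detectable penalty relative to the azide. Because fluorescence measures accumulated protein, the result does not distinguish longer RNA survival, reduced innate sensing of the triphosphate or more efficient translation. An RNA decay time course and a phosphatase-treated control would help if she wants to pursue the mechanism.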